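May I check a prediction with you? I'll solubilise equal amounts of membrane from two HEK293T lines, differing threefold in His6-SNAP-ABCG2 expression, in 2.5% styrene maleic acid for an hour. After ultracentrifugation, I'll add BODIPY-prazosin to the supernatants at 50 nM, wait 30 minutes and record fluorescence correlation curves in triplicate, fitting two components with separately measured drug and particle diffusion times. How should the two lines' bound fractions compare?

Let's follow one BODIPY-prazosin molecule into the tube. It is greasy, and it has landed in an unpurified extract. The spin removed insoluble material but left discs made from all the solubilised membrane, plus excess polymer. Within seconds, our molecule meets lipid and styrene-rich pockets that it can enter. Over the next 30 minutes it exchanges among them, only occasionally finding ABCG2. When it crosses the beam aboard any disc, it diffuses slowly and we score it as bound.

Could the transporter still dominate? We started with 25 mg/mL polymer and probably have millimolar lipid, against roughly tens to hundreds of nanomolar ABCG2. With lipid in something like ten-thousandfold excess, specific binding would need to be very tight, whereas this is a transported substrate likely to bind around the micromolar range. Both tubes offer essentially the same lipid and polymer. Measuring diffusion times separately doesn't rescue us, because discs with and without ABCG2 move too similarly for this fit to separate them.

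We should therefore expect similar, probably high, bound fractions in both lines, with little sign of the threefold expression difference. To see transporter binding, we should use the His6 tag to purify the ABCG2 particles, remove free polymer and measure at known transporter concentrations. We then count only the binding displaced by an inhibitor such as Ko143, with ABCG2-free discs showing how much drug simply partitions into lipid.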